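Does your label reach every cell that you think it does? Small tracer injections meant to mark mouse cortical neurons that project to lower brain regions miss the earliest-born group. Anyone who assigns the unmarked cells to the other projection class misfiles that group wholesale.

In cultures given three or more plasmids, many cells showing one marker fail to express the rest, for unknown reasons, so output per fully expressing cell is understated. The mechanisms need not match: both errors come from assuming complete coverage.

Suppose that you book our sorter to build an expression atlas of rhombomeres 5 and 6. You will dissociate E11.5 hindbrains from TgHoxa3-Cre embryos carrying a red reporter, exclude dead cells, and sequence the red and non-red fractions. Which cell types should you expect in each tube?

Your driver, like the tracer or the single marker, is being trusted to define a whole group. Expect an incomplete red tube, with some genuine r6 cells in the other, where their genes would be credited to other segments. Unlike scattered plasmid failures, this loss follows anatomy and could remove entire cell types.

TgHoxa3-Cre covers r5 and rostral r6 but omits caudal r6. We recommend sorting with MafB-Cre, which includes all of r6, and gating out microglia, which also express MafB. Before booking, cross both lines and Egr2-Cre separately to your reporter and section matched embryos. Find the r5/r6 border from the Egr2-Cre r5 stripe, and verify how far caudally each other driver extends before calling any tube "not r5/r6".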